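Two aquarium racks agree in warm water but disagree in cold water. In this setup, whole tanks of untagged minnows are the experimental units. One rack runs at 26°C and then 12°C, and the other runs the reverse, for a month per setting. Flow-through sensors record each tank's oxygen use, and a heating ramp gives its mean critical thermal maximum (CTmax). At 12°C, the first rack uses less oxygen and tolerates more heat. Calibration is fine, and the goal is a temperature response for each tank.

**Likely cause.** The first rack may still carry its warm history. Warm acclimation and heat testing can depress metabolism and raise CTmax by around a degree even a month after cooling. Cold history appears to leave no comparable mark on warm readings. Averaging the racks retains half the error, understating the tolerance response and overstating the metabolic one.

**Diagnosis.**

1. Label each tank by its starting temperature.
2. Fit `trait ~ temperature * order + log(mean_mass) + (1 | tank)`, logging oxygen use per fish and including sex ratio if it varies. Leave out period, which is interchangeable with the interaction.
3. Estimate the order contrast and its confidence interval separately at each temperature. A difference only in the cold supports carryover.
4. Allow separate cold and warm variances if the spreads differ.

**Rescuing the data.** If the gap is confined to the cold, estimate the mean response from the first month, noting that this comparison also includes any rack difference. Calculate tank responses as warm minus cold CTmax and log2(warm/cold) mass-corrected oxygen use. Compare only tanks that shared a schedule, and check conclusions in both sets.

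**Prevention.** Start all experimental tanks cold, follow with about four weeks warm, and hold extra tanks at constant temperature to track time and retesting. If opposite schedules are unavoidable, extend the cold stay after warmth to six to eight weeks initially. Test different spare fish with that history at intervals until readings stop changing. Always record oxygen before heating ramps, and keep warm ramps ahead of cold measurements to a minimum.

**Limits.** Support comes from a single killifish species, time effects have not been ruled out, and these remedies are unvalidated. To learn whether slow acclimation or the heat test is responsible, omit the warm ramp in some warm-first tanks.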